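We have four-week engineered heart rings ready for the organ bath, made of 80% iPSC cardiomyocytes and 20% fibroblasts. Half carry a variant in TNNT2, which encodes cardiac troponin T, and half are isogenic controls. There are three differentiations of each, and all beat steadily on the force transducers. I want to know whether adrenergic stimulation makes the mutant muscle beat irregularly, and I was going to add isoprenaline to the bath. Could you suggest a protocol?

Isoprenaline suits this experiment. A bath agonist can mislead when the affected gene also acts in neurons, as KCNH2 does. Hyperactive sympathetic neurons can then provoke propranolol-resistant irregularity in tissue that isoprenaline steadies. That situation calls for fusing variant-carrying sympathetic organoids to the muscle and analyzing the first 30 seconds of 30 µM nicotine under 100 nM atropine. Your variant is in cardiac troponin T, a sarcomeric protein, so the defect sits in the cells that the drug reaches directly. Go ahead with the rings you have.

1. Mount them in oxygenated Tyrode's solution at 37 °C, apply the same preload procedure to each, and wait for force and rate to settle.
2. Titrate calcium and work at the concentration giving half-maximal contraction. Note that value for each genotype, since troponin variants can alter calcium sensitivity.
3. Record several minutes of spontaneous beating without pacing.
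4. Add freshly prepared isoprenaline to 1 µM and record through the acceleration and for several minutes on the plateau. Give matched rings vehicle to reveal drift or mixing artifacts.
5. Confirm that control rings speed up. In separate rings, check that 1 µM propranolol pretreatment blunts the response.
6. Calculate the mean and standard deviation of interbeat intervals in equal baseline and plateau windows. Also divide the standard deviation by the mean, because the intervals shorten as beating accelerates.
7. With genotypes concealed, count premature beats and pauses throughout each trace, keeping them distinct from smooth acceleration.
8. Compare changes from baseline between genotypes, treating each ring as one observation and accounting for differentiation batch. Use voltage recordings before attributing extra beats to afterdepolarizations.

A larger rise in irregularity among mutants supports an adrenergically provoked muscle defect. If both groups accelerate and stay regular, report that beta-adrenergic stimulation did not destabilize the mutant muscle under these conditions.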